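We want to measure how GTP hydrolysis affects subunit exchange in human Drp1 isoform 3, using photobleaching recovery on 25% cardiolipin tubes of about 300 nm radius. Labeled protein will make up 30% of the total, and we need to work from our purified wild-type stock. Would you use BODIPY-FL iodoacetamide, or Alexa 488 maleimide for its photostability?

Recovery tracks only the tagged subunits, though they sit among untagged ones. In any such assembly, normal subunits can maintain the overall behavior while the tracer has lost the very activity under study. If your tracer doesn't speed up hydrolysis on membranes, its exchange might barely respond to GTP, and you could wrongly decide that hydrolysis matters little.

That favors BODIPY-FL, which can preserve Drp1's lipid-stimulated activity, whereas Alexa 488 maleimide can essentially abolish it. BODIPY-FL does raise basal activity, possibly through gradual aggregation, so look for aggregates, which could mimic an immobile fraction.

Experience varies from lab to lab, so qualify your conjugate with no unlabeled Drp1 added. Compare it with wild type at 1 µM protein and 1 mM GTP, at 37 °C, with and without 100 µM lipid as 25% cardiolipin liposomes. Require clear stimulation, and inspect the absolute rates. Confirm binding after ten minutes on tubes and a wash. If it fails, making C-terminal mEGFP is worth the effort: although impaired, it can serve at 1:1 with unlabeled protein once it passes those tests alone.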